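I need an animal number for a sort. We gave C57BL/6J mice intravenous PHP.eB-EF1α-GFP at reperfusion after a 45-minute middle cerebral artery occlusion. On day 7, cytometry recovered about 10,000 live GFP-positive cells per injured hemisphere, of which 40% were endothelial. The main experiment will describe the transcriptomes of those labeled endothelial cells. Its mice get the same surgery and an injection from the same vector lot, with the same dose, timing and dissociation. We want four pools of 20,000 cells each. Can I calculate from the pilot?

Yes, you can use those yields directly. A GFP pilot becomes unreliable when it stands in for a vector with a different cargo, such as a transcription factor, or when healthy animals stand in for injured ones. Either change can alter which cell types express the vector. Your main experiment uses the very vector you piloted, in the same injury and on the same schedule, so you have already measured the population you will collect.

Divide the cells required per pool by the product of GFP-positive cells recovered per mouse and the endothelial fraction. That gives 20,000 / (10,000 × 0.40) = 5 mice per pool, or 20 mice for four pools. Add your usual allowance for surgical losses and failed occlusions, with some margin if pilot yields varied widely.

Sort live, single, GFP-positive, CD31-positive cells on day 7 using the pilot's gates, and record the yield from each preparation. Treat each pool as one biological replicate. You can book the surgeries without another pilot.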